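One part driver vector to several thousand parts fluorescent amplifier will light up scattered neurons in a mouse's hippocampus. Cerebellar Purkinje cells can be infected by that mixture and stay dark, probably because their switch needs more driver.

Immunologists have their own version. An antibody that recognises a receptor variant on donor cells may barely stain engineered cells bearing the same variant, probably because they carry fewer receptors. Both recipes turn "less responsive" into "not there".

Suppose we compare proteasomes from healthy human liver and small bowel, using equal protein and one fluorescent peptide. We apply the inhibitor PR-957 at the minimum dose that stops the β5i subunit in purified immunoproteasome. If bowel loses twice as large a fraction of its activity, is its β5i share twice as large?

Not necessarily, because a setting borrowed from a sensitive target undercounts less sensitive ones. Immunoproteasome is our hippocampus, while an intermediate proteasome, β1–β2–β5i, resembles the Purkinje cell in pattern, though not in mechanism. Its leftover activity would pass for the standard subunit, β5, and a liver rich in it could seem poor in β5i.

Evidence from engineered cells indicates that this intermediate needs more drug than other β5i forms, for reasons unproven. Calibrate on it before comparing organs. Test 10 nM to 10 µM on both samples and all four purified subtypes, then choose a dose that stops β1–β2–β5i while leaving standard proteasome working. If none does both, maximise the gap between those two curves.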